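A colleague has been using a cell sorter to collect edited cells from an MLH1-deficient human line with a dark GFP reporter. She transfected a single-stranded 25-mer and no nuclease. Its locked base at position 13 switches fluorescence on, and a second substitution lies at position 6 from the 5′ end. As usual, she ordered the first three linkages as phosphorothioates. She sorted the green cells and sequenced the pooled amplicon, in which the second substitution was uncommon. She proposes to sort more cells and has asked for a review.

Her phosphorothioates end at position 4, so every bond between position 6 and the fluorescence edit is unprotected. The 5′ arm of such an oligo appears to be removed by an endonuclease after annealing. A cut in that interval releases the second substitution, protected end and all, and the cell still turns green. Sorting enriches for the central edit just as a drug would, so collecting more cells will not improve the proportion with both.

She should move the three phosphorothioates to linkages 6–7, 7–8 and 8–9, with ordinary DNA at position 6 and phosphodiesters elsewhere. The block must begin right at the substitution, because a gap leaves bonds where cutting can still separate the changes. Correct placement can turn a small minority of double edits into a large majority.

That rescue is known from position 5 in mouse stem cells, so her line and spacing need checking. She should run the redesign beside an unprotected oligo, measure the green fraction and the share of corrected reads with both changes, and choose by their product.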